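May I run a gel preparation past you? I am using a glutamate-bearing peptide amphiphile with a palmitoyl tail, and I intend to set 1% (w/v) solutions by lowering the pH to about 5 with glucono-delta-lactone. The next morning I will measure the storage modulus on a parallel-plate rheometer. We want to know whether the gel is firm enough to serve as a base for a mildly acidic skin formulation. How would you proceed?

Acidify as you intend, mixing the lactone in quickly and casting at once so that the gel sets evenly. Starting at pH 7 would matter if you were UV-curing a diacetylene amphiphile, since one of those polymerizes less at pH 5 and gives softer PEG composites. Your palmitoyl tail is saturated, and there is no polymerization to impair. Let the covered samples stand overnight, confirm their final pH, and find the linear range with a strain sweep. Then measure replicate gels at skin temperature, and judge the formulation by its modulus at pH 5.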